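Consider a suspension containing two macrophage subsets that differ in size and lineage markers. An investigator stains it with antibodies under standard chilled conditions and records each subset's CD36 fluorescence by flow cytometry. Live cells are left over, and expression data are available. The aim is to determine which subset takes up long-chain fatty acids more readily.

Let S be a cell's surface CD36. Antibody cannot enter intact cells, so background-corrected fluorescence is F = kS, whatever lies inside.

Uptake happens at 37 °C, where surface receptor becomes rS. Staining one aliquot kept cold and another warmed for the assay's 20 minutes therefore gives r = F(warm)/F(cold), calculated separately for each subset.

Now write uptake as U = erS, where e gathers everything else, including downstream metabolism and other entry routes. For two subsets:

U₁/U₂ = (e₁/e₂)(r₁/r₂)(F₁/F₂).

Cold staining supplies only the last factor, and the others can overturn it. In naive mouse peritoneum, small MHCII+CD206+ macrophages have lower F than large F4/80-high residents but higher U, and r exceeds one in MHCII-high cells. Internal storage is a possible, unconfirmed reason.

It follows that predictions need evidence from inside the cell. CPT1A, mitochondrial potential and Cd36/Pparg transcripts all give the correct peritoneal order. Because e is unknown, finish by measuring U: incubate with 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, stain, acquire promptly and compare within animals. Retest the direction in other tissues or inflammation.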